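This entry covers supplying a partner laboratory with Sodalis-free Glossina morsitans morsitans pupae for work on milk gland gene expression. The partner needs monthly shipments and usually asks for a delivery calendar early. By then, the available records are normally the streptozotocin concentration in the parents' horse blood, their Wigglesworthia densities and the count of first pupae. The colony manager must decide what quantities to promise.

A calendar projected from first pupae and healthy Wigglesworthia readings may promise flies that will never be born. Both can look reassuring at 2.5–20 µg/ml, although these concentrations cause ovarian atrophy and prevent further litters.

1. Check the concentration first. If it falls in that range, budget no more than one larva per mother and start a fresh group.
2. Give that group 0.5 µg/ml every other day from emergence throughout breeding, mating on day three or four. Sustained low exposure clears offspring without sacrificing fecundity.
3. Wait for second-cycle counts per surviving female, compared with undosed flies. Sterility only shows then, and the dose has been established in just one colony.
4. Hold all pupae in separate cycle batches, because any batch might supply the founders.
5. Screen offspring by Sodalis qPCR and microaerophilic culture, and quantify Wigglesworthia and Wolbachia, because dosing alone proves neither clearance nor retention.
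6. Interbreed cleared flies on unmedicated blood and base promises on their measured surplus. Test their progeny and monitor fortnightly to catch any return of Sodalis.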